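A soil scientist would naturally assume that rinsing makes a sample better. After minerals have been separated in a dense salt solution, however, the rinse takes away some of their carbon along with the salt. What remains is the carbon that resists washing. Any collection step that favours firmly held material can change a sample's makeup as well as its size.

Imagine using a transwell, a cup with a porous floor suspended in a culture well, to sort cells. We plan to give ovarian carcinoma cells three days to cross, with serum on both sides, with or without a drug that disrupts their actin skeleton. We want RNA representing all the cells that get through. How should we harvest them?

Scraping the membrane's underside would select for holding on as well as for crossing. It would yield the counterpart of the wash-resistant carbon, and the RNA could overrepresent firmly anchored cells, especially in the treated group. Gentler handling would not solve this, because cells can leave before the harvest begins.

In long assays like this, some carcinoma lines cross and then drop into the well, and drugs that weaken anchoring can increase that population while the underside count looks unchanged. Whether their RNA differs has to be tested. Clear the membrane's top, then collect its underside cells, the cells on the well floor and those pelleted from the lower medium. Count each fraction and check viability. Either profile them separately or pool the entire harvests, so that each contributes in its true proportion.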